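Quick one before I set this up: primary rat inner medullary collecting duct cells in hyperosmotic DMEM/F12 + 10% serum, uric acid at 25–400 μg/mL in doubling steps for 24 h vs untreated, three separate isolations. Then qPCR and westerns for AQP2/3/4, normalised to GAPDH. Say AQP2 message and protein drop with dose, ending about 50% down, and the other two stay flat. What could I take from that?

You could conclude that uric acid exposure lowers AQP2 in these cells, dose-dependently and selectively among the three aquaporins, provided the trend holds across isolations. Message and protein falling together points to reduced transcription or faster mRNA decay, though it doesn't separate them. Your top doses exceed urate's usual solubility, so I'd wonder about crystals injuring the cells, but general injury or a shift in GAPDH should move AQP3 and AQP4 too, and they stay flat. Since AQP2 is the vasopressin-regulated apical water channel, halving it offers a plausible route to poorer urine concentration, with water permeability the natural next measurement.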